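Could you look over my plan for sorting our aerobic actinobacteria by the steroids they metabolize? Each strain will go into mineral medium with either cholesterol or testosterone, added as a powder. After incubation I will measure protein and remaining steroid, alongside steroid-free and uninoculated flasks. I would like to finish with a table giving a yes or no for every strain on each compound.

Your controlled, repeatable positives will stand, but powder alone can give false negatives. Some aerobic actinobacteria metabolize these steroids only with a suitable carrier. Which one works depends on both strain and steroid, for reasons that remain unsettled.

Repeat each negative with 0.5–1.5% methyl-β-cyclodextrin and, separately, 0.05–0.5% tyloxapol, treating these as starting doses and adding the same carrier to the controls. If nothing changes, supply an additional organic substrate under all three conditions. Removal there counts as metabolism, without establishing growth on the steroid. Enter "not detected under these conditions" only after that round.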